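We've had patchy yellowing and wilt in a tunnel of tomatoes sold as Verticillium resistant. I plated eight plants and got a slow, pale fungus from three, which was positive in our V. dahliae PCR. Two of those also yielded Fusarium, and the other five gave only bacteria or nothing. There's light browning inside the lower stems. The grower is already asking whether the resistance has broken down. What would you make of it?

My best bet is V. dahliae race 2, which the usual Ve1 resistance never covered. However, three positives from eight don't show that it explains the whole outbreak, even though plating often misses infections.

- Check the species and race first. Single-spore the three isolates, look for microsclerotia after two to three weeks, and sequence ITS for comparison with trusted references. If your PCR uses Df/Dr, it may also amplify Gibellulopsis nigrescens, a weakly pathogenic lookalike. Run an Ave1 PCR with a race 1 control. Confirmed V. dahliae lacking Ave1 indicates a strain that escapes Ve1.
- If it is race 1, check the variety and seed lot, and whether any grafted plants have rooted above the union.
- Look for a second disease. Your Fusarium may be secondary, but crown rot or browning far up the stem would justify identifying it. Check roots for galls and rot, and test for bacterial canker if the pith is discoloured.

Resample about ten newly wilting plants and a few healthy ones, plating surface-sterilised vascular tissue from two heights on PDA with streptomycin. If doubt remains, root-dip seedlings of this variety and known resistant and susceptible ones in a million conidia per ml, including race 1 and water controls, and score after four weeks.

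I'd tell the grower that Verticillium is probably present, possibly a race the variety doesn't resist. Meanwhile, they should remove affected plants, check watering and avoid moving soil.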